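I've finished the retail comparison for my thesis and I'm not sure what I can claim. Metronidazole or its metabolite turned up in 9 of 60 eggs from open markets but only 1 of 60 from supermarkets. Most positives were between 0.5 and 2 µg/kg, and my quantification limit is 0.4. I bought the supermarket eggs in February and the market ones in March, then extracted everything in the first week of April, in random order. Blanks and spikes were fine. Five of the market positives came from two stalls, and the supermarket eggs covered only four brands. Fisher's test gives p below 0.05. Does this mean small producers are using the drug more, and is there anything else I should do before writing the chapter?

Not by itself. Unless you froze the eggs, storage could explain much of the gap. Both compounds can fall by more than half in a month in the fridge, enough to take many of your positives below 0.4, and the supermarket eggs waited a month longer. Outlet is also confounded with purchase month, and stalls don't necessarily represent small producers.

Before writing, I would do three things:

1. Check stability, which fresh spikes don't test, by reanalysing retained positives after another month under the same conditions. Loss rates vary, so don't back-correct your results.
2. Reanalyse by stall and brand, because eggs sharing a source aren't independent, as Fisher's test assumes. Without those two stalls' five positives, significance will probably disappear.
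3. If possible, buy from more stalls and brands in the same week, and extract promptly or homogenise and freeze at -20 °C that day.

Otherwise, present the detection rates (15% versus 1.7%) as exploratory, stating those limitations and your storage times and temperatures. Refrigerated negatives may not have been residue-free when bought.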